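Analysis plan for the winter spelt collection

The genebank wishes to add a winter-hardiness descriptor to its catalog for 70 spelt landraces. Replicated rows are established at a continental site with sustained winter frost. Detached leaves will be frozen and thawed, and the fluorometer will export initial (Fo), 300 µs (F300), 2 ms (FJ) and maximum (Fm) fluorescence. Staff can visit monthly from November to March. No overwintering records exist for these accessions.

Only undamaged leaves gathered in late winter, following weeks of frost but preceding regrowth, will determine the descriptor. Earlier collections are excluded because newly hardened wheat leaves reflect survival poorly.

Ten leaves per landrace, bagged with ice, will be cooled in darkness from 0 to −18 °C, held four hours and returned to 2 °C, at 1.5 °C per hour throughout. Readings will follow 30 minutes of room-temperature dark adaptation.

We define VJ = (FJ − Fo)/(Fm − Fo), Mo = 4(F300 − Fo)/(Fm − Fo) and dissipation D = Fo²/Fm. Higher hardiness ratings will go to landraces with greater trapping (T = Fo − D), electron transport (T × (1 − VJ)) and reaction-center densities (T × VJ/Mo, and that value times Fm/Fo).

A collection date will be accepted only if all four indicators correlate negatively with D across landrace means. Other patterns suggest inadequate acclimation and will trigger a later visit.

This criterion is retrospective and borrowed from wheat and triticale, so ratings remain provisional until checked against whole-plant freezing and regrowth in contrasting landraces.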